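Attaching a label makes a new molecule, whose interactions may differ from the original's. In proteomics, phosphopeptides bearing mass tags can pass through iron-chelate tips under conditions that hold unlabelled ones. Milder acid during loading improves recovery, possibly because it competes less for binding.

In frog egg cells, a light-driven pump can lose its current when even a small tag is fused directly to its C-terminus. The tag may obstruct pumping or surface delivery, and a redesigned construct can restore activity. Both cases yield a negative that says more about the labelling than about the original molecule.

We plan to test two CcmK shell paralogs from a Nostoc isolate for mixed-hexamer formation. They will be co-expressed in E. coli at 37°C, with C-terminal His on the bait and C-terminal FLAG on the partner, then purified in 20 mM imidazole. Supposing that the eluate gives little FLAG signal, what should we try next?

That negative would rest on a single way of labelling each molecule, and a badly placed addition can destabilise its carrier or block a contact. The missing partner resembles the escaped peptide or the absent current, and could lead us to declare compatible proteins incompatible. Since assembly takes place inside the cell, the pump's remedy of redesign is more promising than the peptide's change of buffer.

Tag position is a reasonable suspect, given Synechocystis CcmK3 and CcmK4. There, same-end tags weaken detection and C-terminally tagged CcmK4 is probably proteolysed, while N-terminal His on CcmK4 with C-terminal FLAG on CcmK3 reveals association. Nostoc needs its own screen. First check for bait in the eluate, because a blank without bait is uninformative. Then co-express all four position combinations, retaining subunits that are insoluble alone, since a partner may rescue them. Compare with His-tagged plus FLAG-tagged bait, and select for intact, abundant bait and the strongest partner signal.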